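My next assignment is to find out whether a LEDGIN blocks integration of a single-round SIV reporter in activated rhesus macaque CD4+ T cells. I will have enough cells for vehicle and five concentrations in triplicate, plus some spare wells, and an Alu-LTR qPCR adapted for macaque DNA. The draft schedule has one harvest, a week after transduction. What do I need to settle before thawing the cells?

My main concern is whether the vehicle reference will stay put. In activated human primary T cells with a single-round HIV reporter, untreated copies drop steeply from day 3 to day 7, yet hold with CX014442 above its IC50. A late harvest makes that drug look weaker. Silencing may spare cells from being outgrown. I don't know whether macaque cells and SIV behave alike, and one harvest cannot tell me.

So I'll use the spare wells to add day 3. Both harvests get nested Alu-LTR qPCR, normalized to macaque CCR5, with uninfected cells and no-Alu reactions for background subtraction.

Then I'll divide day 7 copies by day 3 copies for vehicle and all five concentrations, especially the highest. Similar ratios with signals clear of background would let me use either day, since a shared loss cancels. Ratios that change with dose would rule out reading late counts as initial integration, without telling me why. Signals near background would settle nothing.

I'll book both harvests, report both curves, and treat day 3 as my provisional estimate.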